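Picture a pellet of soil minerals, soaked in the dense salt solution used to separate it. You naturally want to rinse it before measuring its carbon. But rinsing carries carbon away, probably by dispersing particles and dissolving organic matter, and some soils lose more than others.

Now picture brain extracts from mice with amyloid plaques. One strain can rank highest for soluble aggregates after a moderate spin and lowest after a hard one, probably because fragments of its loose plaques sediment only at the greater force. In both cases, identical handling takes unequal shares from different samples.

Let's bring that to the culture room.

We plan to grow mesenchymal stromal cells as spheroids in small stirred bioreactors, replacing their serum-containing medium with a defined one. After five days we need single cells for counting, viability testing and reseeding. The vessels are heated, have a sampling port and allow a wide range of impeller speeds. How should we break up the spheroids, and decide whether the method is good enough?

Whatever we choose will stand between the culture and the counter, like the rinse or the spin. Our two media are the different soils, or the different mice. If one leaves cells more fragile, it will appear to grow fewer. And whereas you can save washings or a pellet, you can't count a cell that has burst, so we need a reference taken beforehand.

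With pluripotent aggregates, stirring in enzyme after a medium change can lose a third to two thirds of the cells while viability reads in the eighties. Shear is the likely culprit. Whether our spheroids behave that way needs checking.

So set up an expendable vessel in each medium. Draw 3 mL while everything is suspended, pellet it, and digest with occasional flicking. Give the vessel equal enzyme time with stirring. Divide its harvest by the total predicted from the tube, and adopt stirring only if it recovers nearly all of that total through three successive passages.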